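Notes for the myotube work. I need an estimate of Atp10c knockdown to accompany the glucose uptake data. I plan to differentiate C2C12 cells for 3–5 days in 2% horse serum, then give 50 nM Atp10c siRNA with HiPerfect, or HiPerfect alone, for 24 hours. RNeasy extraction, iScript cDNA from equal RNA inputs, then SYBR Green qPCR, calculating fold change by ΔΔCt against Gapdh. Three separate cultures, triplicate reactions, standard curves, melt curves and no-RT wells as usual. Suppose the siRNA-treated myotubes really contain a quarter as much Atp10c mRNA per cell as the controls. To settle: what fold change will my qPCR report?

Let's start with the arithmetic: a quarter as much template means two extra cycles for Atp10c, provided Gapdh holds steady.

Could we run out of target? Roughly 10–25 ng of RNA equivalent per well represents several hundred to a thousand nuclei. Even at one transcript per nucleus, with imperfect reverse transcription, we have around a hundred copies or more in controls and a few dozen after knockdown. Sampling noise becomes serious below about ten, so we should have room. Gapdh may be thousands of times more abundant, but it amplifies in separate wells, and our standard curves check both ranges.

Could the reference move? Atp10c may affect glucose handling, and Gapdh is glycolytic. But Gapdh would have to halve to turn 0.25 into 0.5, which is unlikely within 24 hours for an abundant, fairly stable message in equally differentiated cultures. A 20% shift gives us only about 0.21–0.31, and equal RNA inputs let us spot a larger one in the raw Ct values.

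So we expect a ΔΔCt near +2 and a fold change of about 0.25, or 75% mRNA knockdown, with individual cultures falling roughly between 0.2 and 0.3.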